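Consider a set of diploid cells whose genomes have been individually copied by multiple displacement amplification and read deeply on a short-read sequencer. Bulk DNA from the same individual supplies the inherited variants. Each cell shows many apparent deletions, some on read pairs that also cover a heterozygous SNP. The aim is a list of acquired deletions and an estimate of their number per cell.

Three processes shape these reads. Mutation removes sequence from all copies of one haplotype. Amplification creates false junctions in some copies. Alignment then makes occasional true junction reads resemble reference through mismapping or mis-clipping. A test requiring flawless linkage accounts for only the first two, and discards around 30% of genuine deletions.

First undo what misalignment you can. Form a consensus from the clipped bases at each breakpoint. A read is support if it exceeds 70% identity to this and is either clipped within 3 bp or unclipped with reference mismatches. So is a flanking pair whose insert exceeds the mean by over three standard deviations.

The remaining mistakes mainly hide support, so the test should be asymmetric. With at least two supporting reads, assign the deletion to the SNP allele having more. Tolerate one non-supporting read there. Reject if any linked SNP shows two or more, or any support on the other allele.

Real losses should also preserve orientation and remove heterozygosity. Reject when inverted pairs exceed 40% of supporting pairs or enclosed heterozygous SNPs average above 10% minor allele fraction. Somatic status requires informative bulk coverage without the deletion.

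Now account for the artifacts that tolerance admitted. Within each cell, define

T(c) = candidates with c supporting reads / positions with c phaseable reads.

Assuming mutations are independent of depth, they contribute a constant, while errors dwindle:

T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)).

Fit nonnegative parameters, dropping cells without a fit or a decay. Summed over c ≥ t, ΣE/ΣT estimates the false fraction, so retain calls reaching the smallest t that brings it below 0.1. Scale k1 to the genome for burden, because only about a quarter is phaseable.

Verify the tolerance on known germline deletions whenever depth or chemistry changes. Evidence for kilobase calls is thin, so inspect their internal depth and heterozygosity.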